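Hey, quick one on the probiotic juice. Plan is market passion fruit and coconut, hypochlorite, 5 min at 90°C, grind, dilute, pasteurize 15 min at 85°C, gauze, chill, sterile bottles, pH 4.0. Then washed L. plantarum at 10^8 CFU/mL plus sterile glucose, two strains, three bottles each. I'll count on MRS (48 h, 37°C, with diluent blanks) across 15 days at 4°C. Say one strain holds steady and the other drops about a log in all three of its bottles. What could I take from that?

My first thought is whether those colonies are all the added strains, since MRS will also grow lactic acid bacteria from fruit and diluent blanks won't reveal them. But five minutes at 90°C followed by fifteen at 85°C should kill those thoroughly. The gauze could reintroduce a few after pasteurization, yet they would have to reach roughly 10^7 to 10^8 CFU/mL to distort these counts. From a small start, at pH 4.0 and 4°C, against that inoculum, I can't see that happening in 15 days.

I also wonder whether the declining strain is injured rather than dead. Some cells may be, but 48 hours on MRS at 37°C gives L. plantarum good conditions for recovery, and losing the ability to form colonies is the loss that matters for a probiotic count. A tenfold drop in all three bottles is well beyond ordinary plating scatter.

I'd take it that the steady strain survives refrigerated storage better in this juice and is the better candidate for a 15-day product. The other keeps about 10% of its culturable cells, ending near 10^7 CFU/mL, which still provides about 10^9 in a 100 mL serving.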